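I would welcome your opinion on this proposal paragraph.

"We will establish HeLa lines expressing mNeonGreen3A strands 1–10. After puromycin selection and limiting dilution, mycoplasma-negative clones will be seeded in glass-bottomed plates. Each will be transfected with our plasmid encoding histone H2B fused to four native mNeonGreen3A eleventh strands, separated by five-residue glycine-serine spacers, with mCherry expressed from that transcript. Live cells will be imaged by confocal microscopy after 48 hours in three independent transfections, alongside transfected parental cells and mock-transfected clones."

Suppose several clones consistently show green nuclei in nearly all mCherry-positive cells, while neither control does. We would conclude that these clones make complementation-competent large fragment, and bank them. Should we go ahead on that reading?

Green nuclear fluorescence requires the large fragment to meet the tagged histone, bind an eleventh strand and mature. At roughly 25 kDa, the fragment is small enough to diffuse through nuclear pores. Assembly and maturation should take minutes to hours, comfortably within the 48 hours allowed.

Crowding within the tandem tag could limit brightness. A five-residue spacer spans at most roughly 1.8 nm, compared with a barrel about 3 nm wide, so all four sites might not fill equally well. Transient expression could also supply more eleventh strands than there are large fragments. Either effect would undermine a claim of fourfold amplification or a precise ranking of clones. Neither undermines the proposed conclusion, which requires only enough complementation to be seen. Likewise, a poorly matched eleventh strand would cause dim or absent signal, which the supposed result rules out as a fatal problem.

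False green signal is the more relevant risk. The short strands cannot form a chromophore alone. Bleed-through from mCherry, immature green forms of that protein and autofluorescence caused by transfection should all appear in the transfected parental cells. Background from the large fragment itself should appear in the mock-transfected clones. With both controls dark, nuclear fluorescence that requires both components is difficult to explain except by complementation.

A clone could also be mixed or partly silenced. However, mCherry identifies cells expressing the reporter transcript, and nearly all of these turn green across three transfections, making a large nonexpressing population unlikely. Abundant H2B is an easy target, so success does not guarantee sensitivity for scarce endogenous proteins, but the paragraph makes no such claim.

The risk of misreading this result is low. Go ahead as planned and bank the clones, with high confidence that they make complementation-competent large fragment.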